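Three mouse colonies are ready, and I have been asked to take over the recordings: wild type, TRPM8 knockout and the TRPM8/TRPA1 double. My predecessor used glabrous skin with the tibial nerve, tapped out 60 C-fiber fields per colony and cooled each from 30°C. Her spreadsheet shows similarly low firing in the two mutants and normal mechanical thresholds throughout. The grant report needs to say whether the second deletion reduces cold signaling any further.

Seeing no examples of a fiber class in n recordings only puts its share below roughly 3/n. For her 60, that is 5%, which is plenty of room for a small population that fires strongly to cold. Such fibers can have ordinary mechanical thresholds and conduction velocities, so the normal values don't reassure me. The mutants could share their weak responders and differ in exactly the fibers she never met.

What matters most is giving all three colonies an additional search with ice.

First, I'll set the bath between 33 and 35°C and turn up the flow so the skin recovers quickly. At 30°C, I might be holding some fibers past their threshold.

Next, I'll tease each strand down to C-fiber activity with one to five mechanical fields, adjusting the gain on those until small spikes are clear. I'll then carry a 1 cm³ ice cube slowly over the corium, leaving a small gap. A hit fires briskly at once and quiets shortly after the cube leaves.

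I'll place a ring there, make sure it is one unit, wait for rewarming and take it to about 7°C over a minute. Mechanical testing afterward will tell me whether it is a nociceptor or a pure thermoreceptor.

All strands get written down, including empty and multi-unit ones, so I can report hits per strand tested. Expecting a few per hundred at best, I need at least 100 per mutant, with similar effort in each.

For every unit I'll extract total spikes, peak frequency, threshold and the share of spikes near the temperature plateau, perhaps seconds 16–60 depending on my trace. Ice-found and tapped units get plotted separately. Only tapping supplies the responder percentage, and I'll repeat it at my baseline so holding temperature can't explain a difference.

Any apparent loss will rest on few fibers. The report should call it suggestive until I have tried a TRPA1 blocker on strong responders in the single knockout.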